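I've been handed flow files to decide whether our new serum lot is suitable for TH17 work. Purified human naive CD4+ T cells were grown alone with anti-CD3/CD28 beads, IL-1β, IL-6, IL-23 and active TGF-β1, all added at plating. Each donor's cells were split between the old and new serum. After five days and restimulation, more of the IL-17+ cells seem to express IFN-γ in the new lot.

Could the schedule be creating these double producers? That happens when T cells meet dendritic cells so soon after dectin-1 stimulation that TGF-β has not yet been activated. These wells contain no dendritic cells and had active TGF-β1 from the outset, so there is no such lag to investigate.

I'll do the ordinary paired comparison. For each donor and lot, I'll record total IL-17+ frequency and divide double positives by all IL-17+ cells. If that fraction is consistently higher in the new serum, I'll report a lot effect and recommend keeping the old one.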